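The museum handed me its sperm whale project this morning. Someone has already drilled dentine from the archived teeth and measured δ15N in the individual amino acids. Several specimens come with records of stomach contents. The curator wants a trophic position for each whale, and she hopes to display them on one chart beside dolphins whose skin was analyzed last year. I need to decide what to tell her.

These values arise as dietary nitrogen is reworked into tissue, and whales widen the usual glutamic acid–phenylalanine gap less than assumed. I'll try proline: TP = 1 + (Pro − Phe − 3.1)/4.5. It suits Norwegian killer whale skin, but results elsewhere are mixed, and dentine rankings may even reverse. So I must first check these teeth against one plus diet-weighted prey TP, abandoning the estimates if they miss badly. I'll compare only within one population and tissue, which rules out her chart. For subtler differences, I'll try clustering multi-amino-acid profiles rather than trusting threonine alone.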